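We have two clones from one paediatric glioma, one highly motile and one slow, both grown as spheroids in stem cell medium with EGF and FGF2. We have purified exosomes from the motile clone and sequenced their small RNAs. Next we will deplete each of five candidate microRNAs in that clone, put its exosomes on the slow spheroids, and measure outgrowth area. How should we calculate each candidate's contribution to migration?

A cargo's contribution is the activity lost when it is removed, so intact exosomes must first give a measurable signal.

Write outgrowth as M = f(g + s + x), where g is stimulation from the medium, s comes from the recipient's own exosomes, and x comes from yours. Suppose f levels off. Simple addition measures f(g + s + x) − f(g + s), which approaches zero if g + s is already near the plateau. Intact and depleted exosomes would then look alike. Lowering s makes room for x to act, which leads to these steps.

1. Titrate GW4869, an inhibitor of exosome biogenesis, in the slow clone. Try 10–20 µM and require preserved viability throughout the assay.
2. Verify that vesicle release per cell drops. Suppression will be partial, and without any drop the design is uninformative.
3. With DMSO matched, prepare vehicle plus plain liposomes (A), vehicle plus intact exosomes (B), inhibitor plus liposomes (C), and inhibitor plus intact exosomes (D).
4. Give 10 µg/mL of exosomal protein from inhibitor-free donors at plating and every 48 hours, keeping GW4869 present in C and D.
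5. Image daily for up to seven days, dividing each area by its starting value.
6. Calculate rescue, D − C. If A − C is clearly positive, the fraction rescued is (D − C)/(A − C). Test (D − C) − (B − A) across independent experiments to see whether suppression exposed a response.
7. Once rescue is established, compare equal doses of depleted and control exosomes under inhibition. The loss of rescue estimates how much activity depends on each candidate, directly or indirectly.

The plateau is a plausible but unproven model, and your B − A will show whether plain addition suffices. If inhibition occurs without rescue, altered ceramide metabolism could be responsible, so check with RAB27A knockdown before screening. Any ranking obtained under inhibition applies to recipients whose own supply is reduced.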